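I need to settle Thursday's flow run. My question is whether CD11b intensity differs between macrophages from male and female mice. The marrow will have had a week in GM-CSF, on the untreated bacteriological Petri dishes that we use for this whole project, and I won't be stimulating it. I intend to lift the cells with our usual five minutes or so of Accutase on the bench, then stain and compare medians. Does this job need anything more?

The main thing is to give every dish the same 5 minutes of Accutase at room temperature. On untreated plastic, that leaves CD11b undisturbed in GM-CSF macrophages.

I do remember a CD11b problem with these cells, but it belongs to tissue-culture-treated dishes. There they hold on so hard that people add 10 minutes at 37°C after the first 5 on the bench, and the intensity ends up somewhat different from a cold EDTA harvest. If I were using those dishes, I would digest for 10 minutes without warming, gently scrape the rest, and check each marker against EDTA, knowing that F4/80 would still disagree moderately.

My cells will be on Petri dishes and will never get that long, warm incubation, so it doesn't matter here how it produces the shift. Dish type does influence subset frequencies and resting gene expression, but both sexes share the same plastic, as does the rest of the project.

I'll keep the usual short digestion, gate on live cells, and compare the CD11b medians as planned.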